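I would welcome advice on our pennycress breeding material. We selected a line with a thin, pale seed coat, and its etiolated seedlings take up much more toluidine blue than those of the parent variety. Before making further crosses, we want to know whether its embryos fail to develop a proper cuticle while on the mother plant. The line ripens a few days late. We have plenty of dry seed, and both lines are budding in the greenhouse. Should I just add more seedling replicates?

More seedlings would leave your question open, since their leakiness could have arisen after germination. Use the greenhouse plants to test embryos directly.

First, settle the harvest stage. Normal young embryos absorb dye too, and in Arabidopsis they only begin resisting it around mid torpedo. Your slower line could look faulty simply by lagging. Date flowers at opening and stain parental embryos of several ages, seeking ones that fill the seed, remain moist and stay pale. Sample both lines together, using older pods from the late line if needed to match stages.

Next, remove the seed coats with fine forceps under magnification and put intact embryos in baskets. Allow one minute in 0.05% (w/v) toluidine blue containing 0.4% (v/v) Tween 20, then five large rinses of tap water. This recipe comes from Arabidopsis, so confirm that scratched pennycress embryos stain.

Finally, photograph many embryos alongside undyed ones, recording how often and how widely they stain, with deformed ones tallied separately. Uptake above the parent's supports an embryonic defect, while parent-like exclusion suggests later failure.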